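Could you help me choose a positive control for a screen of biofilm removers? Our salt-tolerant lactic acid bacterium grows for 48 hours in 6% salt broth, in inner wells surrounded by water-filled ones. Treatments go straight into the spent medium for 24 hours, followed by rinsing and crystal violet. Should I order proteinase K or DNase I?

Evaporation is the usual concern over three days, but your water border covers that. I'd look harder at judging removal by a stain when the treatment alters the surface being stained. Colour reflects both how much remains and how readily it takes dye, so damaged material that stays put can look more abundant.

Proteinase K can darken an established biofilm of this kind, as can periodate, possibly by loosening cells without detaching them. Your positive control could then read above untreated wells, and you would discard sound plates.

Try DNase I. Extracellular DNA may be the scaffold even after two days, and the enzyme can lower staining in spent medium containing 6% salt. The evidence comes from a single organism, so run a pilot plate first, with controls in the enzyme's complete buffer and cell-free blanks for both. Subtract the blanks, divide treated by control, and adopt DNase if the ratio is reproducibly below one.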